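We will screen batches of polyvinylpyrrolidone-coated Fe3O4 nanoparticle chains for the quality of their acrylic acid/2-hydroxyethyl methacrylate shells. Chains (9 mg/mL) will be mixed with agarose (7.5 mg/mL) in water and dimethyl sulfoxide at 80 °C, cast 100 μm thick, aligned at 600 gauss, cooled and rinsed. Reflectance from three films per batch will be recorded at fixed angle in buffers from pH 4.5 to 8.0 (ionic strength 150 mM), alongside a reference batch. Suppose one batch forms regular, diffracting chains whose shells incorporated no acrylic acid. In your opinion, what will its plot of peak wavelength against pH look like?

I first ask what would move the peak. At fixed angle, its wavelength depends on the particle spacing within each chain and the effective refractive index. In the reference batch, acrylic acid groups lose protons as the pH rises, the shell takes up counterions and water, and the particles move apart. Without acrylic acid, I am left with poly(hydroxyethyl methacrylate) and polyvinylpyrrolidone, neither of which ionises appreciably between pH 4.5 and 8.0.

Could the agarose swell and move the particles anyway? I can't simply assume that its contribution cancels against the reference, since different shells might respond differently to the same strain. However, shifting a visible peak by even 10 nm takes roughly a 2% change in spacing. Agarose is essentially neutral, its few sulfate groups remain charged throughout this range, and 150 mM ionic strength screens them well. I would expect far less strain than that, and the spacing is mainly held by the shells in any case.

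I also wonder whether the defective shells could acquire acid groups of their own, through methacrylic acid impurity or ester hydrolysis during casting. To mimic a good batch, they would need an acid content approaching that of the intended comonomer. Trace impurity falls well short, and these methacrylate esters hydrolyse very slowly during brief heating at 80 °C near neutrality or measurement at pH 8. At most, I would expect a slight slope.

So I expect an essentially flat, horizontal plot, with a clear diffraction peak at every pH and perhaps a few nanometres of variation, while the reference shifts to longer wavelengths as pH rises. The line will probably lie toward the reference's collapsed, short-wavelength end, although its exact height depends on particle size and shell thickness. The missing pH response will correctly flag the batch as defective.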